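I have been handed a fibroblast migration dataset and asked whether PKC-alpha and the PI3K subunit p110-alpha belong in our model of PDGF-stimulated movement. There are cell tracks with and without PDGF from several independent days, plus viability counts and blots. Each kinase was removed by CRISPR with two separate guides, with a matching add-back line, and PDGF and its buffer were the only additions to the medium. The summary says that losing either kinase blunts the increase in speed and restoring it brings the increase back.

A hasty answer would compare only the stimulated speeds and could mistake generally sluggish cells for cells unable to respond to PDGF. I need each line's increase over its own baseline.

Do I also need to doubt having two kinase hits? That worry arises when the evidence comes from drugs that share another target. Go6983 and LY294002, for instance, both reportedly affect L-type calcium channels and can make PKC and PI3K look necessary despite sound replication, viability and phosphorylation controls. Such data call for unrelated inhibitors, activators and direct channel blockers.

These cells never received an inhibitor. Each kinase was removed with separate guides and then restored, so there is no shared drug target to chase, and the independent perturbations are already here. I can do the ordinary analysis.

1. I will confirm on the blots that each protein is absent from its knockouts and returns to roughly normal levels in the add-back.
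2. I will check viability and apply the same tracking rules to every line, excluding dead and dividing cells.
3. I will calculate each cell's speed as path length divided by elapsed time, using the same frame interval throughout, and average within each condition and day.
4. For each line and day, I will subtract the buffer mean from the PDGF mean.
5. I will compare those increases among control, knockout and add-back lines, with confidence intervals, treating days as the replicates.
6. I will show both guides separately and report baseline speeds alongside the responses.

If both guides reduce the response and add-back restores it, as the summary says, I will put that kinase in the model as required for the full speed response in these fibroblasts. The data do not establish whether one kinase acts upstream of the other, so I will leave their order open.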